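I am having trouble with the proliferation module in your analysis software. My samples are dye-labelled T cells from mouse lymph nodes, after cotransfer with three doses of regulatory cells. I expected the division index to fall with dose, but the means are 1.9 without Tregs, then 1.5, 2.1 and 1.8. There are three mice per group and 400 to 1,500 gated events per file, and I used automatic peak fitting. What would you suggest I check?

I would check the peak fitting first. With 400 to 1,500 events spread over several generations, automatic fits can be unstable, and with three mice per group those means may differ only by noise.

1. Anchor generation zero. Use labelled cells from an unimmunized recipient, then apply the same position, peak spacing and width across files, with a peak ratio near 0.5. Otherwise, the brightest divided peak may be called undivided.
2. Check the gate. Select live, single, congenically marked responders, because unlabelled Tregs or host cells can look highly divided and inflate the index at higher doses.
3. Compare with a manual analysis. Plot the percentage undivided and median dye intensity for each mouse. If these show a dose trend, suspect the fit. Use them instead if peaks merge with autofluorescence.
4. Compare absolute responder counts, if available. Tregs can reduce accumulation with little change in division.

If all these measures are flat, the experiment has not detected suppression, although it is too small to exclude a modest effect. Next time, acquire the whole sample with counting beads, aim for at least 5,000 responders per file, and use five or six mice per group, dropping a dose if necessary. Harvesting around day 3 usually keeps peaks resolvable, but antigen-specific Tregs may hold divided cells in the node, masking suppression however good the fit. If yours are antigen-specific, compare counts and dye profiles in node, spleen and any target tissue on days 3, 4 and 5.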